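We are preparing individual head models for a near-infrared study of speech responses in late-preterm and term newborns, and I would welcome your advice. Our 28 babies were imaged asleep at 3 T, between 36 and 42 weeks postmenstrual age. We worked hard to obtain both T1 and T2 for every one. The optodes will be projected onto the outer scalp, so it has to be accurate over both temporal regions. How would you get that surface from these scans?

On neonatal T1 images, head and background fall into two fairly distinct intensity groups, so T1 alone can locate the skin. Although your T2 scans were hard won, adding them to FSL Betsurf can nearly double its average scalp error and more than double its 95th-percentile error, anywhere in your age range. Poorer T2 scalp contrast is a plausible but unproven explanation.

1. Set aside scans whose outline is cut off or deformed by motion or swelling.
2. Split each T1 histogram where w0 × w1 × (m0 − m1)² peaks. Here w0 and w1 are the groups' voxel fractions, and m0 and m1 their mean intensities.
3. Fill the head in all three slice directions and retain a single-voxel border.
4. Run T1-only Betsurf alongside. It should do similarly on average, but its worst misses can be much larger, enough to misplace an optode.
5. Hand-trace several babies, because this behaviour is not established across scanners. Measure nearest distances from tracing to surface and back, and compare the mean, 95th percentile and maximum per baby.

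Bring T2 back only if it demonstrably reduces those errors.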